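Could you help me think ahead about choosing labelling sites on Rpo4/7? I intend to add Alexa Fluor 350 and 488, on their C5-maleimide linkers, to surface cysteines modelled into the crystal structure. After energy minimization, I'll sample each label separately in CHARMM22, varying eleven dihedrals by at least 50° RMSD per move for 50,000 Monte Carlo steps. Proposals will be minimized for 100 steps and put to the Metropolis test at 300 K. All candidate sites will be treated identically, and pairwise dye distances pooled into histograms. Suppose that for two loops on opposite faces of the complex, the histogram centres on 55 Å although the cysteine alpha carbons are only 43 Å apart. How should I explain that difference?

Let's start at one cysteine and follow what its dye experiences. It sits at the end of a side chain, a maleimide ring and a five-carbon linker, which together let its centre reach roughly 10 to 20 Å from the alpha carbon. In solution it swings around continually, with protein blocking one side and water open on the other. Its average position therefore lies outside the surface. On the opposite face, the other dye is displaced in roughly the opposite direction.

Now we put that dye through the simulation. At each step it gets a large torsional kick, relaxes briefly and is accepted or rejected. Could it spend the run trapped in one pocket, so that 55 Å reflects where we stopped? We certainly can't enumerate every combination of eleven dihedrals in 50,000 steps, but we only need the broad cloud of dye positions, and many combinations land in much the same place. Large moves cross torsional barriers, and minimization rescues mild clashes. Even a few percent acceptance would give us a thousand or more moves. To explain away the gap, poor sampling would have to misplace each dye outward by about 6 Å, when the protein already excludes most inward positions. It is more likely to affect the tails, and comparing the two halves of the run would show any drift.

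Minimizing before acceptance also favours energy minima, so our dye isn't sampling an exact 300 K ensemble. That could shift the centre modestly, but it leaves the outward geometry intact.

We should explain the 12 Å as the reach of the linkers and dyes: about 6 Å of net outward displacement per label, which is entirely reasonable. The protein needn't have changed shape. Use the dye distribution centred on 55 Å when choosing sites. With a Förster radius near 50 Å, it predicts roughly 35 to 40% transfer, a sensitive range, whereas 43 Å would misleadingly predict about 70%.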